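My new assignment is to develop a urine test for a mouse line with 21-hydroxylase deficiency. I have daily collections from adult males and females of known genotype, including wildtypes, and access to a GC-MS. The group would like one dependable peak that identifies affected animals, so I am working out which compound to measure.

Pregnanediol is tempting, since these mice accumulate progesterone, but reasoning from human metabolism underestimates how heavily mice hydroxylate steroids. For both sexes, I should measure tetrahydroprogesterone with three additional hydroxyls, probably at positions 6, 11 and 16. I will compare full scans from same-sex mutants and wildtypes, seeking its methyloxime-trimethylsilyl derivative at the calculated m/z values of 683, 652 and 562. The whole spectrum and retention index must rule out tetrahydrocortisol, and identity stays tentative without a standard. Low tetrahydrocorticosterone helps only in females, because it is undetectable even in wildtype males.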